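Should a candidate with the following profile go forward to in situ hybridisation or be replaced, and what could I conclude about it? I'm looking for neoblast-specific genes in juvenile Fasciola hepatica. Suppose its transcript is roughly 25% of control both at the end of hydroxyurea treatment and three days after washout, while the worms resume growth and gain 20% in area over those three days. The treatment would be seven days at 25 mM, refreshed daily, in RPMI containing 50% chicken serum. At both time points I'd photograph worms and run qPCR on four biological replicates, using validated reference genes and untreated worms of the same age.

A fall to 25% after seven days of hydroxyurea is what a neoblast transcript should show, since blocking DNA synthesis for that long can deplete proliferating cells. Four biological replicates should resolve a fourfold difference, and validated reference genes make a normalisation artefact unlikely. Daily replacement limits drug decay, while the shared serum-rich medium cannot by itself explain a difference between groups.

The harder observation is the absence of a rebound. It would count against the candidate if neoblasts had recovered during washout, but the only evidence of recovery is a 20% gain in area. That amounts to about 10% in each linear dimension, which could come from cell enlargement, gut filling or a change in posture without any division. After a week at 25 mM, the neoblast pool might remain depleted for three days or longer. A true marker could therefore stay low in a growing worm, and replacing the candidate on this basis would risk discarding the kind of gene being sought.

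Persistent suppression does not establish specificity either. Untreated worms of the same age will have had an extra week of unimpeded development, so a transcript from maturing gut or reproductive tissue could show the same deficit. So could one expressed in short-lived neoblast progeny, or in differentiated cells injured by the drug. Further photographs or repeats of the same qPCR would not separate these explanations, whereas locating the transcript could.

The candidate should go forward to in situ hybridisation, described for now only as a transcript reduced by hydroxyurea that has not recovered by day three. The one addition needed is a short EdU pulse in the untreated worms used for hybridisation, because position alone cannot identify a neoblast. If signal is concentrated in EdU-positive cells and similar small parenchymal cells, retain it as a likely neoblast marker, allowing that not every neoblast will be in S phase. If signal lies mainly in differentiated tissues or shows little overlap with EdU, replace it.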